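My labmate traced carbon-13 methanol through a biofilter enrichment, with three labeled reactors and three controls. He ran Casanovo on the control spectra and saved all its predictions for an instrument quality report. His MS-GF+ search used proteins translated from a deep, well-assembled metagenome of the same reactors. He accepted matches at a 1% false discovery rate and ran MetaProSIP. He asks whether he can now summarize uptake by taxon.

He should go ahead with the taxon summary, using the identifications he already has. Nothing described here calls for another search.

Keeping every Casanovo prediction would be a concern if those sequences had become search candidates. In that setting, an incorrect sequence of the right mass, inferred from the data themselves, can take a spectrum away from the real peptide while still passing decoy control. Cleaning the results cannot undo that loss, which is why such databases are restricted beforehand to scores above roughly 0.99.

His predictions went into a quality report. The candidates that MS-GF+ considered all came from the reactors' DNA, so no prediction had a chance to compete. Changing the Casanovo threshold would leave every match exactly as it is, and ordinary target-decoy control is appropriate.

He can assign peptides to their lowest common ancestor, require three replicated peptides for each reported taxon, and compare incorporation with the controls. As usual, the write-up should note that scarce organisms may fall below detection.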